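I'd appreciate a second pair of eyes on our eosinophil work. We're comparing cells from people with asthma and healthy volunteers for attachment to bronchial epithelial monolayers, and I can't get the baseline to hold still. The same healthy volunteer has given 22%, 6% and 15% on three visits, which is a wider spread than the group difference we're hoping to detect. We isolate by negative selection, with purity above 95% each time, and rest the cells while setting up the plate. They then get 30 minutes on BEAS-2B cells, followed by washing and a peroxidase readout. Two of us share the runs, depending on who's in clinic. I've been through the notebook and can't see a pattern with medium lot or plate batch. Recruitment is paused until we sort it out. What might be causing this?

My best bet is the wash, especially with two operators. Resting eosinophils attach weakly, so small differences in pipetting force or aspiration could produce that spread. Agree on one method, such as three gentle washes down the wall with warm buffer containing calcium and magnesium, and check that the monolayer survives.

Next is the rest, which currently lasts as long as plate setup takes. Eosinophil activation shifts with time and temperature, regardless of purity. Prepare the plate first, fix the time from blood draw to isolation, and use a timed rest, say 30 minutes at 37°C in polypropylene.

Third is the monolayer, since BEAS-2B cells change with confluence and serum exposure. Fix the seeding density, days in culture and passage range.

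To separate these, split one donation and have both of you wash replicate wells on one plate, using cells rested for 30 or 90 minutes and added simultaneously. Include monolayers of two ages if yield allows. Calculate attachment against a standard curve from each suspension, subtracting epithelium-only blanks, because peroxidase content varies between preparations.

If those all agree, the volunteer may really be varying, so standardize draw time and record colds and allergy symptoms. If washing remains erratic, try a sealed, inverted low-speed spin. I'd restart recruitment once repeat visits from two or three volunteers agree well within your target difference.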